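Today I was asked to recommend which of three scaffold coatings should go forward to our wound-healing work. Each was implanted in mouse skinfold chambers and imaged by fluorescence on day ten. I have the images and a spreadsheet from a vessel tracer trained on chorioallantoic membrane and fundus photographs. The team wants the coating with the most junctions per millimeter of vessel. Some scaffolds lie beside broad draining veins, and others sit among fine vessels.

The broad veins beside some scaffolds could decide this ranking. A tracer trained on those photographs can draw a single thick fluorescent vessel as a mesh and put several markers on one fork. The false links are short, so they inflate my numerator while barely changing my denominator. Junctions can be around tenfold too high with believable lengths and overlays. I could end up recommending whichever coating landed beside a vein.

Before ranking, I'll settle whether capillaries count and select the widest-vessel regions, plus a fine-vessel region, for each coating. I'll mark junctions myself with the tracing hidden. Then I'll magnify the tracing along each vein, recording junctions inside the lumen and duplicate markers, followed by artifacts and misses.

For identical regions, I'll divide the automated count by mine. A ratio that holds steady across coatings may permit a relative ranking. If false junctions are frequent or uneven, I'll rank from manual tracings, allowing about twelve minutes each. The tenfold figure has little evidence behind it, so I can't use it to rescale the spreadsheet.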